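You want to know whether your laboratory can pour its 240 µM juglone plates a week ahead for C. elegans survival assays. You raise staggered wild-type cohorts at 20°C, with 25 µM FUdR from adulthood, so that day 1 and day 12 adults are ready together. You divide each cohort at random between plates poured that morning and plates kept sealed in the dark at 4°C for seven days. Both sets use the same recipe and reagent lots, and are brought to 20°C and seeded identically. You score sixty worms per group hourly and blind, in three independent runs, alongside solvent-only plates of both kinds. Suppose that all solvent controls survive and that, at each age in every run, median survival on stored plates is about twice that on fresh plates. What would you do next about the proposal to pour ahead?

A doubling of median survival in every run is too consistent to put down to chance or to the coarseness of hourly scoring. The worms were randomised and scored blind, so I cannot blame healthier animals or a hopeful observer. FUdR and age can both alter stress resistance, but each comparison is within one cohort. The plates shared reagent lots, temperature and seeding, and the solvent controls show that neither kind kills without juglone.

Those controls cannot tell me how much juglone remains after a week, though. It is a reactive quinone sitting in a wet gel, where it can degrade or combine with components of the medium. Some might also crystallise in the cold or pass into the plastic. Sealing limits evaporation and darkness prevents photochemistry, but refrigeration only slows the other reactions. Each of these losses would lower the available dose and lengthen survival, as I see here. Chemical loss seems likeliest, although I have not measured it.

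Could I live with weaker plates, given that both ages shift by about the same factor? That agreement preserves the age comparison for these wild-type worms at seven days of storage. It does not establish what happens at five or nine days, or in a mutant, and a milder dose gives worms longer to mount protective responses. Nor can I simply double the juglone, because twice the survival need not mean half the concentration, and I would also be adding more of any breakdown products. I would be reporting 240 µM for an unknown exposure, and doubling the hours of scoring to save a morning's pouring.

I am confident that storage weakens these plates, and neither a fourth run nor identifying the chemistry is likely to change my choice. I would reject the proposal and keep pouring on the day of the assay. Since the same losses probably proceed faster on the bench, I would also fix the interval between adding juglone and adding worms.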